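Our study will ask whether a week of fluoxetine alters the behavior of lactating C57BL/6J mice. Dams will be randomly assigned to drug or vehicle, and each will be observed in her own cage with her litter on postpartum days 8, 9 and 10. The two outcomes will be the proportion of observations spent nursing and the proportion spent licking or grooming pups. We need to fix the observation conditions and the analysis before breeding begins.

Most investigators would start by watching undisturbed families and comparing the two treatment groups, and that is the right design here.

The litter becomes an obstacle when a study seeks a decrease in marble burying. In the presence of pups, dams of this strain bury about one marble in 20, so an effective treatment can look inactive unless the pups are taken out. This study measures nursing and pup grooming. Neither can occur without pups, and separating the family would eliminate both outcomes.

We will proceed as follows.

1. We will standardize litter size before dosing, so that mothers face similar demands, and give drug and vehicle on the same schedule with the same handling.
2. We will record each home cage for one hour on each observation day, at a fixed time of day and a fixed interval after dosing. Cage changes will be scheduled away from these sessions.
3. An observer blind to treatment will score the dam once a minute, using written definitions. Nursing and grooming will be recorded independently, as they can occur together.
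4. A second observer will score a random subset of recordings to check agreement. Moments when the dam cannot be seen will count as missing, and we will report their frequency by group.
5. For each dam and behavior, we will divide the number of positive observations by the number of scorable observations across all three days. The dam is the experimental unit, since repeated observations of her are not independent.
6. We will compare these proportions between groups with Welch's t tests, apply Holm's correction for the two outcomes, and report mean differences with 95% confidence intervals. Individual values, pup losses and exclusions will also be shown.

All sessions will therefore take place in the home cage with the litter present.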